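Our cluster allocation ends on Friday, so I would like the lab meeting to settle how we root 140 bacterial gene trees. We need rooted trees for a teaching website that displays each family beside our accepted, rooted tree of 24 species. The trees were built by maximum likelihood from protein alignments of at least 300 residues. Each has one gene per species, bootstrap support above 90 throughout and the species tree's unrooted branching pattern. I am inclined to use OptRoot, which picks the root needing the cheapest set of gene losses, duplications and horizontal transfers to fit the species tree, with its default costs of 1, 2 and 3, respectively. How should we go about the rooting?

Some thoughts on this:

The default costs are somewhat arbitrary, so could they determine where the roots fall? An unrooted, fully resolved tree of 24 species has 45 branches on which to place a root. Each gene tree has one gene per species and the same branching pattern as the species tree, so exactly one of those branches corresponds to the accepted root. Rooting there makes the trees identical, requiring no losses, duplications or transfers, at a cost of zero. Any other position creates a mismatch that needs at least one event. With all three costs positive, the matching root wins uniquely, whether the weights are 1, 2 and 3 or anything else above zero.

Could errors in the gene trees mislead the method? Reconciliation can mistake a wrongly resolved branch for a transfer and move the root to accommodate it. Here, however, the alignments are reasonably long, support is high throughout and there are no conflicting branches to explain. Unequal evolutionary rates do not disturb the choice either, because this scoring uses branching pattern rather than branch length.

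What about transfers that leave no trace, which are plausible in bacteria? A replacement between sister lineages can preserve the topology, but it ordinarily leaves the root on the same branch too. A history that moves the true root while preserving the entire unrooted pattern is possible, though nothing here suggests one, and it would be a less economical explanation than ordinary inheritance.

Is it circular to root the genes using the species tree? It would be if the results were offered as independent evidence for the species root. The purpose is to display families beside an already accepted tree, so consistent rooting is exactly what the website needs. Computing time is no obstacle either, since 140 trees give only 6,300 small candidate rootings.

Go ahead with OptRoot and its default costs. I am very confident that all 140 trees will root on the branch matching the accepted species root.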